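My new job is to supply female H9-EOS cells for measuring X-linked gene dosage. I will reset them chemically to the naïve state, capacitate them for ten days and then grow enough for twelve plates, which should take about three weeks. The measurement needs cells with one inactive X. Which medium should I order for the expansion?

I will order E8. XAF (XAV939, Activin A and FGF2) is tempting because it continues Wnt inhibition, but these cultures lose their inactive X marks faster in it. By three weeks I should expect about a quarter of cells eroded in XAF, against a tenth in E8. At baseline and harvest I will count cells lacking both the XIST cloud and the H3K27me3 domain. XACT can persist alongside both, so it won't disqualify a cell. I will harvest as soon as the plates are ready and confirm silencing by nascent RNA-FISH.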